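Just one dyed molecule in twenty can confuse a picture of peptide fibres. Chemists colour two building blocks differently to see how well they mingle, but reversing the colours can change the answer. Each dye probably alters the attractions between the blocks. On a small molecule, a marker becomes part of the chemistry.

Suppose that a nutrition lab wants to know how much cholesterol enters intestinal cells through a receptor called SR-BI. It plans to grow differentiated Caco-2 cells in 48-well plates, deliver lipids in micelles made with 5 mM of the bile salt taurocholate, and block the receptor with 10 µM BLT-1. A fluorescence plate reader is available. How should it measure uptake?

Using that reader to follow a tracer means trusting a dyed stand-in, whose altered attractions may send it along another path. Cholesterol takes the peptide's place, and again the choice of dye can decide the answer. If the tracer gets around the receptor, blocking the receptor will seem to do nothing.

That can happen with a popular choice, 22-NBD-cholesterol, which probably enters these cells passively. Its signal stays at about 100% after BLT-1, whereas uptake of 21-methylpyrenyl-cholesterol falls by more than 60%. Repetition cannot close that gap.

The lab should start with the pyrene version, at 5 µM for three hours, then wash with 2 mM taurocholate, dissolve the cells in 0.5% SDS and read at 330/400 nm. Results elsewhere are mixed, so it should try the blocker on both probes in its own cells. NBD also needs testing against the uptake inhibitor ezetimibe and receptor knockdown before serving as a passive control. Only then should the lab choose its replicate number, using the tracer that responds.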